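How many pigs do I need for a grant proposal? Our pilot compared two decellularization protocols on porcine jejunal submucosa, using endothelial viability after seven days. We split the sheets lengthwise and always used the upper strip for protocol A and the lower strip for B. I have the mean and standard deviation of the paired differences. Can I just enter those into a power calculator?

**Best answer:** Those numbers describe protocol and side together, so they cannot size a protocol comparison. Your upper and lower strips may have come from the tissue's neighboring smooth and wrinkled regions. Smooth tissue can lead by several tens of viability points even when routine quality checks match. Your difference could therefore have the wrong sign, and extra pigs would only make a biased estimate more precise.

Check any pilot photographs, then run a new pilot. Identify the two textures after serosa removal, cut between them and allocate pieces of each randomly to A and B. Keep your seven-day endpoint. Calculate A minus B per pig, separately for each texture, and obtain the means, confidence intervals and standard deviations.

For 80% power at a two-sided 5% level, start from n ≈ 7.85 × (s/δ)². Here s is the standard deviation of those differences across pigs, and δ is the smallest difference worth detecting. Refine this with a paired t calculation and budget for the texture needing more animals.

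The texture effect has not been widely confirmed, so estimate it under each protocol too.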